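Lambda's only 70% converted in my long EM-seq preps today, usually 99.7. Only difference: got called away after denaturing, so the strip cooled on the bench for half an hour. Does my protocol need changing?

Probably not. Your DNA most likely reannealed on the bench, and APOBEC needs single strands to deaminate efficiently.

Next time, have a metal block waiting on ice, move the strip straight into it from the hot cycler, and add the cold deamination mix promptly. If interruptions are likely, pause before denaturing.

You can check by looking at individual lambda reads: reannealing tends to leave whole molecules or long stretches unconverted. If the failures are evenly scattered, or a properly chilled repeat is still low, try fresh APOBEC and denaturant and check for bead or ethanol carryover.

Remake today's libraries from the original DNA, since their methylation calls will be inflated.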